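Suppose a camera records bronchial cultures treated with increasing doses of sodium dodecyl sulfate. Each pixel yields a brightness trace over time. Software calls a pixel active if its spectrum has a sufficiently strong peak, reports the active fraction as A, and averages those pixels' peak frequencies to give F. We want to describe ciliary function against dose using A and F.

Write each trace as I(t) = attached cilia + other motion + noise. Both A and F are computed from this sum. Lethal doses shrink the first term, but the second, perhaps debris or detached cells, may grow. Both outputs can therefore rebound, so A cannot validate F.

Validation requires information outside I(t). Measure resazurin viability on each filmed insert: V = 100 × (sample − blank)/(vehicle − blank). Exclude inserts from both fits as cytotoxic when low V accompanies high LDH release, barrier collapse or cell loss. Start at V < 50, checking this unvalidated boundary histologically.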